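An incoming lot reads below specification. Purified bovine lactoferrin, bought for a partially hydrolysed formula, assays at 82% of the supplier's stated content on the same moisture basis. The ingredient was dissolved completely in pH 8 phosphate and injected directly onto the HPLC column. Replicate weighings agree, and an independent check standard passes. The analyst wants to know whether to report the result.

Report the result through your usual out-of-specification procedure. Hidden preparation losses arise when lactoferrin must be extracted from food and captured on heparin, because food components can retain it and calcium inhibits binding. This ingredient was fully dissolved and injected directly, so neither step took place and there is no reason to change the buffer. Calculate content from the external calibration and dilution, then contact the supplier. When you later assay the finished formula using heparin cleanup, check spike recovery in that product, since laboratories' results there are mixed.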